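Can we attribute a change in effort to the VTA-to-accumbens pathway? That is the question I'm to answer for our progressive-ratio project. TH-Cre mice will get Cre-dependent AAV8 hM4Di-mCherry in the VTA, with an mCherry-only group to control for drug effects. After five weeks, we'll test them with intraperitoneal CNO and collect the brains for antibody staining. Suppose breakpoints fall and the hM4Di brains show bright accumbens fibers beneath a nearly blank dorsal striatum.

That picture wouldn't clear the dorsal striatum. In this preparation, the fusion can stain mainly ventral striatum while unfused mCherry labels more widely, even with similar midbrain patterns. Some axons may simply carry too little receptor to detect. CNO inhibits evoked firing of receptor-expressing neurons in midbrain slices, so a systemic dose could reduce output through those axons by acting at their cell bodies. Above all, I need a projection map from unfused mCherry.

First, I'll check that our mCherry-only controls are comparable in serotype, promoter, titer, injection and expression time. If so, I'll take several brains from each group. Otherwise, I'll inject a matched set.

Next, I'll select corresponding midbrain and striatal levels, stain them in a single batch, and image them all at the same settings. The fusion sections will confirm the injection sites and show which cell bodies express receptor.

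Then I'll count labeled VTA and nigral cells in each mouse and set its dorsal striatal signal against those counts. The evidence for the mismatch is qualitative and comes from separate animals, and a control vector that reached more lateral VTA or nigral neurons could give a wider map even if the fusion map were accurate.

In the figure legend, I'll describe fusion staining as the location of detectable receptor. If we want to call the dorsal striatum spared, we must measure dopamine release there in intact mice, with and without systemic CNO.

The comparison will settle what I write. If the cell populations differ, I'll co-express a distinguishable cell-filling reporter with the receptor before deciding. If both populations and axon maps agree, I'll use the fusion map. If mCherry runs further from matching populations, I'll list the wider territory as potentially affected and attribute the lower breakpoints to inhibition of the targeted midbrain neurons, without singling out the accumbens.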